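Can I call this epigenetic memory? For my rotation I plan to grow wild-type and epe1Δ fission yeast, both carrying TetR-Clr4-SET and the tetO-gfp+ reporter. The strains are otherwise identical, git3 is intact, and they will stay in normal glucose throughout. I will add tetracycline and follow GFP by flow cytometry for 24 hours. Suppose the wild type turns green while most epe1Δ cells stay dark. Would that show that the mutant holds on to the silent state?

Yes, it would. Tetracycline releases the tethered methyltransferase that initiates silencing, so cells that stay dark afterward are maintaining the state without it. Wild-type cells regain GFP over 24 hours, while most epe1Δ cells remain off.

This reading fails when Epe1 is lowered indirectly, by deleting git3 or by growing cells in low glucose. Both increase silencing just outside the native mating-type boundary, yet both weaken silencing of this reporter before tetracycline goes in. A cell that is green later may then have been poorly silenced all along. In those experiments, you would report the starting defect and leave inheritance unresolved.

Your strains have git3 and will be in normal glucose, and you are removing Epe1 by deleting its own gene. That is the standard comparison for this assay.

Take your usual sample before adding tetracycline, and keep the cytometer settings and size gate the same for both strains. Plot the GFP-off fraction against time, and describe the persistent silencing in epe1Δ as memory.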